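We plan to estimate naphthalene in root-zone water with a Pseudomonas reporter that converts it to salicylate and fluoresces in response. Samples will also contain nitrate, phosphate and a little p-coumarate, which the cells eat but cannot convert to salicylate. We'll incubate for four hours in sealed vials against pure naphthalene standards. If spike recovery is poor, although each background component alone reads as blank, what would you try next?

I'd look at how those components were acquitted: one at a time, with the sensing pathway unused. Some influences emerge only when a system has work to do. A shell protein of phage T4 matters little in heat tests, yet mutants lacking it and a second shell protein can fail during pumped filtration, possibly because it provides support under flow.

For your cells, the work is processing naphthalene, and p-coumarate is a second substrate that might alter it. Enhancement would exaggerate contamination, while inhibition would conceal some. I can't say which, if either, applies to your strain.

There is good reason to look. Corynebacterium glutamicum ΔcatB cannot make muconate from quinate, and its muconate sensor ignores quinate alone, yet a mere 0.1 mM amplifies the response to benzoate. Blocking quinate's diversion to protocatechuate, by deleting qsuB, removes the increase.

Set up replicate vials with nothing, unsaturating naphthalene, p-coumarate at its sample concentration, and both. Divide the signal that naphthalene adds in the presence of p-coumarate by what it adds alone. If the ratio departs from 1 beyond replicate scatter, match p-coumarate in your standards and verify the estimates by chromatography.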